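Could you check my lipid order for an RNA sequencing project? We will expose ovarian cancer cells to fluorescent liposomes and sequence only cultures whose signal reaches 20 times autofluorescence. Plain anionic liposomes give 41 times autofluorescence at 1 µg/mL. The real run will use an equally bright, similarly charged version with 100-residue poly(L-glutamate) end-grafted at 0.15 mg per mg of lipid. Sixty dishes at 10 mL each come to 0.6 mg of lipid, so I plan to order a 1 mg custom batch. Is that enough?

Hold the order, because you may need about 6 mg plus pilot material. Your calculation assumes the coating preserves binding, but a graft this dense can shield the liposome even at similar charge.

Predict the signal as A + r(S − A), where A is autofluorescence, S is the plain total and r is association relative to plain particles. Taking r = 0.1 gives 1 + 0.1 × 40, or five times background. Your cultures would miss the sequencing cutoff.

That tenfold loss is an estimate from a single ovarian line, and overcoming it with dose is an extrapolation. Buy a small batch first. Compare it at 1, 3, 10 and 20 µg/mL with plain liposomes at 1 µg/mL. Obtain r from the ratio of background-subtracted, brightness-corrected signals per dose in the linear range. Interpolate a dose that comfortably clears your cutoff, confirm healthy cells and clean washes, and multiply by 600 mL.

If the signal levels off too early, consider adsorbing the polymer over poly(L-arginine), which can lift association about tenfold above plain. Test any substitute graft against plain particles before costing it, since some increase uptake, as anchored hyaluronan can in CD44-rich liver cancer cells.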